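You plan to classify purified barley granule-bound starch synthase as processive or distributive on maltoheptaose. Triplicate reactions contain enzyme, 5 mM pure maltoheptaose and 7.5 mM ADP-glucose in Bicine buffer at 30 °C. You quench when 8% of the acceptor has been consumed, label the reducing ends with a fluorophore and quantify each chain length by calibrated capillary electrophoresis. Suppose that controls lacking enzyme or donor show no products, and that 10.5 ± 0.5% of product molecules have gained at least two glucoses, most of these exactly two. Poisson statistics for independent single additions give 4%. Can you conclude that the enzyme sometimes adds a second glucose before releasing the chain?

The Poisson benchmark follows from the acceptor remaining. With 92% of the maltoheptaose untouched, the mean number of additions per chain is 0.083, and about 4% of products should carry two or more. The observed 10.5% lies well outside replicate error. The blank controls exclude contaminating longer chains and donor-independent disproportionation, while calibration and one label per chain make a detection bias of this size unlikely. Less than a tenth of the donor has been used, so depletion is unimportant.

The excess is therefore real, but attributing it to processivity requires that a released maltooctaose be no better an acceptor than maltoheptaose. Nothing stated establishes this. Glucan-active enzymes bind their substrates across several subsites, and an extra residue can improve productive binding.

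Consider a strictly distributive enzyme whose specificity constant for maltooctaose is r times that for maltoheptaose. Maltooctaose averages roughly 4% of the pool during the reaction, so the fraction of products extended again is approximately r times 4%. Solving the sequential rate equations gives 10.5% at r of about 2.7, with most of those chains gaining exactly two glucoses. That preference amounts to only 2.5 kJ/mol, within reach of one weak contact. Even if 5 mM acceptor is saturating, the preference persists, because competing substrates partition according to their specificity constants and concentrations.

The two explanations separate at lower conversion. Rebinding vanishes as released product becomes scarce, whereas a second addition within one encounter does not. At 1% conversion, the distributive model predicts about 1.4% multiply extended products, while processivity sufficient to explain the present result predicts about 7%.

The single endpoint thus risks mistaking a modest chain-length preference for processivity, and the conclusion does not yet follow. The reaction should be sampled at roughly 1, 2, 4 and 8% conversion, and the enzyme called partly processive only if the multiply extended fraction extrapolates to a positive intercept.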